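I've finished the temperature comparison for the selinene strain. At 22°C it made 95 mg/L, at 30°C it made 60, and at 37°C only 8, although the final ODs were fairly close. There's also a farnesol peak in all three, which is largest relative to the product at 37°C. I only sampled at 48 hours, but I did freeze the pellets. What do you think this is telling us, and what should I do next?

Most likely your synthase misfolds or loses activity as the temperature rises. Similar ODs argue against a growth effect, and the farnesol suggests that unused FPP is being dephosphorylated.

Lyse equal amounts of the frozen pellets and run soluble and insoluble fractions on a gel. A shift into the insoluble fraction at 37°C supports misfolding, so try an MBP or SUMO fusion. Less total synthase suggests degradation or plasmid loss, which plating fresh cultures with and without antibiotic would help separate. Unchanged soluble protein points to lower activity or to product evaporation, especially without an overlay.

Use 22°C for now, and next compare 18, 22 and 25°C with 10% dodecane and two inducer levels. Sample at 24, 48 and 72 hours, since cooler cultures may still be producing at 48. If farnesol persists and both fractions show little synthase, and you're using trc with a mevalonate pathway, test whether making more enzyme under T7 in a DE3 host helps.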